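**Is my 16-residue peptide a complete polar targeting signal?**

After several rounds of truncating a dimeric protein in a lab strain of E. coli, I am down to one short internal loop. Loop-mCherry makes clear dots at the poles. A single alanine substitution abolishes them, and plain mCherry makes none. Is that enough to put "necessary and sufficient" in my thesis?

**Best answer:** You have shown that the dots need the loop, but they might need mCherry too. It appears to self-associate weakly, which could restore the pairing you deleted while leaving both controls diffuse. The evidence is sparse, so test your own construct. Swap in monomeric superfolder GFP (V206K), and compare it with the dimerizing V206A and N149Y versions, using the same linker, tagged end and expression level. If the monomer makes dots, no added dimerizer is required. If only the dimerizing fusions do, and the free tags stay diffuse, write "sufficient when dimerized".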